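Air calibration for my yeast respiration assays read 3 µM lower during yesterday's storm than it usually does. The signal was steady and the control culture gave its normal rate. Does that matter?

No, that's just the weather. Dissolved oxygen at air saturation follows barometric pressure, and 3 µM is a little over 1%, equivalent to a drop of roughly 12 to 15 hPa, which is ordinary for a storm. With a steady signal and a normal control rate, you can keep the data.

If your software uses the measured pressure, the lower value is already correct. If you enter a fixed saturation value, yesterday's rates will be only about 1% high, and entering the day's actual local pressure, rather than the forecast's sea level figure, takes care of that.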